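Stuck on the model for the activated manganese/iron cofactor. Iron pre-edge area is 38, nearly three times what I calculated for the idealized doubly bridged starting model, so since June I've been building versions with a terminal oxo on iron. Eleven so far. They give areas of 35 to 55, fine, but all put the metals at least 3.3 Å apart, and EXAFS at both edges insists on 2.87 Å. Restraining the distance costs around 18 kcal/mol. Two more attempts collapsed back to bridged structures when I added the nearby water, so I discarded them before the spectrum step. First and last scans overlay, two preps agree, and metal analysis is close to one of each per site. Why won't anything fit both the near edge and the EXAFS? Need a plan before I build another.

My best bet is that the cofactor is still bridged and has no terminal oxo, so the two structures you discarded may be your best candidates. Both edges give 2.87 Å, your terminal models need 18 kcal/mol to get there, and adding water restores the bridges. An area of 38 indicates strong 3d/4p mixing, which a five-coordinate iron or short, unevenly arranged bonds to bridging oxygens can also produce. Your idealized model would underestimate that because its symmetry suppresses the mixing. Pulling the bridges toward iron could raise the area severalfold, into the terminal oxo range, though the size is uncertain for manganese/iron and needs calculating for your site.

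Before building anything, recover those two structures, finish optimizing them with the water present, and calculate their pre-edges with the same protocol. Look for a metal separation within about 0.05 Å of experiment, then compare peak energies and splitting as well as area. Meanwhile, refit the iron EXAFS with and without an oxygen near 1.62 to 1.67 Å. A majority terminal oxo should require that shell with a sensible Debye-Waller factor, whereas oxo bridges usually lie nearer 1.75 to 1.85 Å. A distorted bridge can approach 1.7 Å, so let the metal separation decide a borderline fit.

The next possibility is a mismatch between calculated and measured area scales. Run two or three known complexes, including a bridged dimer and a terminal oxo, through both your fitting and calculation procedures. If they miss by a common factor, recalibrate and rescore everything, including the starting model. Even then, allow at least 10% error in area.

Less likely is a mixture, with a bridged majority supplying the distance and a terminal minority adding intensity. Your checks argue against beam damage and bad stoichiometry, but a reproducible mixture would pass them. The minority would need an enormous pre-edge, however. Mössbauer would give you the fractions and iron oxidation states, and test each model's calculated isomer shift, so make it the next experiment if the calculations don't settle things.

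If the recovered models come close, build a small bridged set varying bridge protonation, terminal water or hydroxide binding and carboxylate coordination, with nearby hydrogen bonds and the correct spin coupling. Start with oxo/hydroxo, which suits 2.87 Å, and a bis-oxo core with unequal bridge bonds. I'd return to terminal models only if the EXAFS demands the short bond.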